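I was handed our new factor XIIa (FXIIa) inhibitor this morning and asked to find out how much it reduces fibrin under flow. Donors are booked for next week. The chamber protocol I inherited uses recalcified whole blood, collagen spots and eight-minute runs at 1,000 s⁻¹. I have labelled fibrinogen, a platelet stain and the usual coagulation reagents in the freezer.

My instinct is to leave out tissue factor (TF), because it ought to bypass FXIIa. But what would I be inhibiting? Collagen barely clots in eight minutes, so a good compound could look feeble. Fibrin on immobilised TF can still depend partly on FXIIa, and the absolute drop can be larger there. I'll make collagen/TF my primary readout, and I won't call inhibition on it off-target without other evidence.

I need paired collagen spots, with about 500 pM TF over the downstream one. I'll tune that coating until vehicle fibrin builds mostly between four and eight minutes.

Not every lab sees this dependence, so I must check ours using corn trypsin inhibitor (CTI), at 40 µg/mL in the collection tube. If CTI does nothing, I'll adjust TF before blaming the compound.

Each donor gets vehicle, compound, CTI, 1 µM inactivated factor VIIa, and both reference blockers, which together should beat either alone. I'll subtract inhibited from vehicle coverage on each surface, then compare those differences with the baselines alongside. Percentages from near-empty collagen spots would mostly be noise.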